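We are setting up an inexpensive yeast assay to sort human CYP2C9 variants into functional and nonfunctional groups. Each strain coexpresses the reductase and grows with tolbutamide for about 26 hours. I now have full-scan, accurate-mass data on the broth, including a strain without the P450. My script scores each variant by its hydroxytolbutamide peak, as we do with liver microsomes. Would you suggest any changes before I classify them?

Score carboxytolbutamide alongside hydroxytolbutamide. CYP2C9 hydroxylates this drug's aryl methyl group, and over 26 hours the resulting primary alcohol may be oxidized further. Yeast can reduce the aldehyde back, but acid formation is essentially one-way, so a functional variant could leave little or no alcohol for your script to find.

Extract [M+H]+ at 287.106 for the alcohol, 285.090 for the aldehyde and 301.085 for the acid. Require a signal above the strain without P450, and verify it with a standard or fragmentation. I cannot say which product will dominate for this drug. Samples at 1, 3 and 6 hours will help you see the progression, and giving hydroxytolbutamide to the control strain will show whether the host oxidizes it.

Before labeling a variant inactive toward tolbutamide, assay its microsomes, even if its culture handles another substrate such as diclofenac. Likewise, check microsomal negatives in living cells. Investigate conflicts by equalizing doses and measuring uptake, and reserve rate comparisons for microsomes of known P450 content.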